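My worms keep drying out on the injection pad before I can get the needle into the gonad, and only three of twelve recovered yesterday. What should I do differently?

Your pads are probably drawing water out too fast. Make thinner ones from 2% agarose, or breathe on each just before use, and cover the worm immediately with plenty of halocarbon 700 oil.

Time on the pad is the other likely problem. Get the needle flowing and in focus first, then mount one well-fed young adult at a time, aiming to finish within a minute or two. Float it off straight away with recovery buffer or M9, and move it to a seeded plate once it wriggles.

To tell which matters, mount a few without injecting. If they shrivel within a minute, try 1.5% pads. If they recover after your usual interval, suspect needle damage and use a finer tip.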